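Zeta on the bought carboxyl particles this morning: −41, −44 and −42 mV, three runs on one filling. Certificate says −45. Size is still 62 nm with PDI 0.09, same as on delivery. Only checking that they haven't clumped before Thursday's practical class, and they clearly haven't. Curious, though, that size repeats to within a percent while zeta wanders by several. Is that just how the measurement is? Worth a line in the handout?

Yes, that's normal, and it's worth a line. Your readings average about −42 mV with a standard deviation of 1.5 mV, which is good repeatability. The gap from −45 is unremarkable too, since even zeta reference standards commonly carry a tolerance of about 10%.

Size repeats better because DLS averages a huge number of Brownian fluctuations in an undisturbed sample. For zeta, the instrument has to apply a voltage and pick out a small drift from that same random motion, while the voltage also moves the liquid and can warm it slightly.

For the handout, you could write: "Repeat zeta readings normally differ by 2 to 3 mV, while size usually repeats within 1 to 2%. Report the mean and standard deviation of three runs, with the dispersant, pH and temperature. Use size and PDI to judge whether the particles have clumped."

On Thursday, give everyone the same batch of the diluent you used today, since pH and salt shift zeta, and have them check for bubbles near the electrodes. Expect a little more scatter between groups than you saw on one filling.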